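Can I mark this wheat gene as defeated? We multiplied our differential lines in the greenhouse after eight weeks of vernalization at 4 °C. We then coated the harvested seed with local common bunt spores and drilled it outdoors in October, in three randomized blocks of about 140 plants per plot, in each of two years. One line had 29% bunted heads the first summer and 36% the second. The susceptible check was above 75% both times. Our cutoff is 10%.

Yes, you can. That cutoff becomes misleading when inoculated seedlings go through long, constant cold and then grow indoors, which can make resistance that works in the field appear broken. Your greenhouse generation only supplied seed. The plants that met the fungus were sown outside in autumn and stayed there, so the ordinary reading applies. The line was well above 10% in two replicated seasons, with plenty of disease in the check. Record its gene as overcome by the spore collection you used.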